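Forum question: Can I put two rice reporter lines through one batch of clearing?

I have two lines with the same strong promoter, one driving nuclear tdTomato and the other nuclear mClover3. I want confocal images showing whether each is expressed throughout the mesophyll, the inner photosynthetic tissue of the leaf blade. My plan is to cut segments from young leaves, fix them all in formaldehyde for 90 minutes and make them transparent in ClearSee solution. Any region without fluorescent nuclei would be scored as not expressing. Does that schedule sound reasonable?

Best answer: Split the batch, keeping 90 minutes for tdTomato, but scraping the mClover3 leaves and fixing them for three hours. In rice leaf blade mesophyll, nuclear tdTomato stays bright after short fixation and ClearSee, while nuclear mClover3 becomes hard to detect. Your shared schedule could make an expressing line look silent.

Prepare the leaves as follows.

1. Scrape the upper surface of the mClover3 leaves two or three times with a razor blade. This removes the epidermis and some mesophyll, so confirm that the cells you want remain.
2. Cut 5 mm segments into 4% formaldehyde, freshly made from paraformaldehyde, with 0.1% Silwet L-77.
3. Fix under vacuum at room temperature, allowing 1.5 hours for tdTomato and three hours for mClover3. Release and reapply the vacuum five times at the start and every 15 minutes afterwards.
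4. Wash twice in phosphate-buffered saline (PBS), for one minute each time.
5. Agitate gently at room temperature in ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v. Replace it every one to three days. Clearing can run for up to four weeks, but four days is enough for your young leaves.

Take wild-type leaves through each preparation and image them at the same depth and settings, so that you can tell nuclei from background. Scraping and longer fixation give strong mClover3 signal, although it isn't established that all of the fluorescence survives, so score where it appears and avoid ranking the two lines by brightness.

If you add colours later, nuclear mTurquoise2 and mKOκ can share the short fixation in this tissue. Nuclear mNeonGreen is barely detectable there even with scraping or overnight fixation, and needs live imaging of scraped leaves. For your present lines, set up two sets of vials and take the tdTomato set out first.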